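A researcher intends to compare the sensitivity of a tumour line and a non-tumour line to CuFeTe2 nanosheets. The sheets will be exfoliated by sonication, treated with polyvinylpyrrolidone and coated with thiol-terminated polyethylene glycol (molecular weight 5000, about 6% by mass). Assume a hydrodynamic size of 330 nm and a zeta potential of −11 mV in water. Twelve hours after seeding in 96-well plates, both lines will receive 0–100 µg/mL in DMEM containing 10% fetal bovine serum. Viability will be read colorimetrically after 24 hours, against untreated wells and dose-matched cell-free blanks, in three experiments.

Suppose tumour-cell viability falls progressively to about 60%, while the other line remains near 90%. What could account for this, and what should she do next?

Let's follow a cell. After twelve hours it has attached, and it then spends a day in serum-containing medium meeting sheets. Could it be meeting clumps instead? Salt screens the weak charge, but PEG stabilises sterically and adsorbed serum proteins usually help. Some settling is plausible, yet both lines receive the same dispersion, so aggregation alone is unlikely to create a 30-point gap.

Once sheets are internalised, acidic compartments can release copper and iron, consuming glutathione and generating radicals. A cell with greater uptake, more peroxide or less antioxidant reserve would suffer more.

At readout, our cell may be dead, or simply dividing or metabolising more slowly. That distinction could matter considerably, because a fast-growing line loses more signal from the same growth arrest. Dose-matched blanks should cover most direct colour interference.

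We would read this as greater sensitivity of this tumour line over 24 hours, plausibly through uptake and oxidative stress, with the IC50 above 100 µg/mL for both. Next she should count live and dead cells against starting numbers, compare uptake, and measure reactive oxygen species and glutathione with an antioxidant rescue. More lines are needed before claiming general tumour selectivity.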